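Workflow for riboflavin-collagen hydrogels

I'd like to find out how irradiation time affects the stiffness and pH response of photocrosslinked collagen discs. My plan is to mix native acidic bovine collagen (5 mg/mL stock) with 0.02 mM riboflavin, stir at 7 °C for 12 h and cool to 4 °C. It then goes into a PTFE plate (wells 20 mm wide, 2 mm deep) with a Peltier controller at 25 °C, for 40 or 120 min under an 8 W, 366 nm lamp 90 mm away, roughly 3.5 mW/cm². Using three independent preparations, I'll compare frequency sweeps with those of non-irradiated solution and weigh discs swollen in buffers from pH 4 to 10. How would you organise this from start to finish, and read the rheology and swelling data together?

Let's follow a collagen molecule through the day. It spends 12 hours cold and acidic, positively charged and still triple helical. Provided we keep it dark, the riboflavin does little. In the well it warms to 25 °C, with the acid suppressing fibril formation. Then excited riboflavin starts linking it to its neighbours, probably more slowly as the dye bleaches.

Does it overheat? Each well receives about 11 mW. Even with complete absorption, conduction through the sample and a few millimetres of PTFE gives a rise of roughly a degree. We would need around ten degrees to approach melting, so with the Peltier running, denaturation is unlikely even at 120 minutes.

Our molecule next meets the swelling buffer. At pH 4 its charge draws in counterions and water. Nearer its broad isoelectric region, around neutral to mildly alkaline pH, it packs more closely and may associate with its neighbours. That could appreciably change stiffness, but it is part of the pH response we want, and it won't confuse the rheology if we use separate discs.

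So we can go ahead. We split each preparation into 40-minute, 120-minute and time-matched dark wells, weighing before and after to track water loss. We run fresh discs at 25 °C under a solvent trap, finding the linear strain range before the frequency sweeps. Sister discs go into buffers of matched ionic strength until their mass is steady, then are rinsed and dried to give water uptake and retained solids.

We expect the dark solution to be strongly frequency dependent, and the irradiated discs to have a flatter G′ above G″. Higher G′ with less swelling at the same pH indicates a tighter network, most likely at 120 minutes, though not threefold tighter. Similar results at both times suggest the reaction has levelled off, while low swollen mass with poor solids retention indicates dissolution.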